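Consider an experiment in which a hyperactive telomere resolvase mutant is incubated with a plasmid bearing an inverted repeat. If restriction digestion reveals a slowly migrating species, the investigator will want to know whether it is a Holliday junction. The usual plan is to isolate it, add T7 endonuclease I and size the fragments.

Two patterns must be anticipated. If the repeat's centre lies at distances a and b from the DNA ends, classical cleavage gives a + b, 2a and 2b. These junctions, however, can be cut mainly into single arms, a and b, and making the centre asymmetric does not reliably prevent it. Demanding the classical sizes therefore risks a false negative.

Run the isolated species without nuclease and unreacted linear DNA with it, and exclude ordinary telomere resolution by the mutant. When none of these yields arm-length fragments, accept single arms as junction products.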